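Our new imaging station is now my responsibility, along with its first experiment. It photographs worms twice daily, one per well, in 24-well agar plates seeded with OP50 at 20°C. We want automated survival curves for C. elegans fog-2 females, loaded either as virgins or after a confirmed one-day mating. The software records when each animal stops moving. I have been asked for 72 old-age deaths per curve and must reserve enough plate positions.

The decision that counts is to load on the assumption that just 40–45% of wells will give an old-age death. Taking the lower figure, 72 / 0.40 = 180 worms per curve, so I'll reserve eight plates each, or sixteen positions. Failed matings must be replaced before loading.

My instinct was to add one spare plate and concentrate on keeping virgins from climbing out. But drying on the walls typically costs only a percent or so, while rupture at the vulva can cost more than half. The mated worms should be almost free of rupture. However, a single day's sperm can keep embryos coming as egg laying declines, and I should expect larvae to hatch inside about every second mother.

The software would call all of these deaths. I'll define rupture beforehand, review each worm's final images and assign a cause. Then I'll draw the curves with rupture and hatching censored, and again with both included, since censoring could bias the comparison.

Not all laboratories see such rates, and wells may behave differently from dishes. I'll first image a pilot until none remain alive and correct my reservation accordingly.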